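A mass spectrometrist naturally assumes that desalted peptides are clean. Yet the usual desalting can bring polymers and detergents through, probably suppressing ionisation, so a different cleanup may reveal more peptides from the very same starting material.

Veterinary PCR has a similar trap. Purified DNA from sheep nasal swabs can still inhibit amplification, and infected animals pass as negative until their extracts are diluted. In both, the amount detected depends on what else reaches the reaction.

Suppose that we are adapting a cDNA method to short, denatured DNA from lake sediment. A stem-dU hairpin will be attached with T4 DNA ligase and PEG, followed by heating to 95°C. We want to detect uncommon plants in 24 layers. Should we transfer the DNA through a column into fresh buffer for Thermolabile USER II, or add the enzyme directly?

Direct addition exposes another sensitive reaction to bystanders. The ligation's remains match the detergents and swab inhibitors, and uncommon plants would be the overlooked carriers.

With cDNA, USER II cuts about 10% of ligated product in this mixture, despite cutting free adapter efficiently in ligation buffer. The cause is unknown, and unlike the swabs, the established remedy is purification, giving about 85% cleavage for 10% loss. For sediment DNA, this remains a suspicion.

Choose a column that retains short single strands, and keep the dU in the stem, its better position. Digest with 2 U in 20 µL CutSmart for 15 minutes at 37°C. First ligate a labelled mimic in sediment extract and compare both routes on a denaturing gel, which should show more cleavage after the column.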